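Read hastily, a dark fibroblast in a freshly infarcted αSMA-reporter mouse heart is a resting one. Yet most cells containing that activation protein are still dark, probably because the reporter lags. I take from this that a gene's reporter may reach fewer cells than its protein does.

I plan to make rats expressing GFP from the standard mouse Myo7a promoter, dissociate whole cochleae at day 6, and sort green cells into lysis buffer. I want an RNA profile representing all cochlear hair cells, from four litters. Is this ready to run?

I too am letting a reporter define a population, and whatever it skips will drop out unnoticed. My equivalent of the dark fibroblasts would be outer hair cells, so the profile could lean heavily towards inner ones.

In mice, this promoter follows only the canonical isoform: strong in inner hair cells, weak in apical outer cells and essentially off in basal ones, whose MYO7A apparently comes from another start site. Unlike the heart's shortfall, this gradient persists, so harvesting later is no remedy. For rats it is a suspicion, but enough to change my construct. I'll try Pou4f3 or Myo15 regulatory elements instead. Before sorting, I'll count green cells among MYO6-stained inner and outer hair cells in each turn at day 6, and require nearly complete labelling.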